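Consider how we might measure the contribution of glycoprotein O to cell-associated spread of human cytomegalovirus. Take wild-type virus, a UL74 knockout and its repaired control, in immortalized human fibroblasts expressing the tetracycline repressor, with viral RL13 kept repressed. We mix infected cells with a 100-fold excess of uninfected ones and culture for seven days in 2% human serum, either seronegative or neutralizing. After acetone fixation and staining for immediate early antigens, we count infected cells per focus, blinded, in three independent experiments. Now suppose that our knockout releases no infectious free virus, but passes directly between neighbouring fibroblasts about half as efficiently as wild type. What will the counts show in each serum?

A focus grows by two routes, direct transfer between neighbours and infection by released virus. Fibroblast focus assays rely on neutralizing antibody removing the second while largely sparing the first. With RL13 repressed, wild-type and repaired viruses can use both, although release will be limited if the UL128 locus is fully expressed. The knockout has only the direct route.

Immortalization could matter if it changed the properties that spread requires, namely permissiveness and a contacting monolayer. Immortalized fibroblasts generally retain both, and all three viruses share the same host. To hide a twofold defect, the line would have to compensate specifically for missing glycoprotein O, and nothing here suggests that it does.

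Antibody might also reach some direct transfer, perhaps more readily without glycoprotein O. This would appear as smaller knockout foci in neutralizing serum. Direct spread in fibroblasts is fairly resistant to antibody, however, and any extra sensitivity would widen the gap without reversing the ranking.

In seronegative serum, wild-type and repaired viruses should therefore give the largest, more diffuse foci, and the knockout much smaller, compact ones. Neutralizing serum should shrink the first two to the extent that they used free virus, while changing the knockout little. The gap should narrow but persist, with the repaired virus matching wild type. That remaining gap reflects the contribution of glycoprotein O to cell-associated spread. Knockout counts of roughly half are plausible, but the ratio need not be exactly one half, because transfer compounds over several rounds and is limited by the available neighbours.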